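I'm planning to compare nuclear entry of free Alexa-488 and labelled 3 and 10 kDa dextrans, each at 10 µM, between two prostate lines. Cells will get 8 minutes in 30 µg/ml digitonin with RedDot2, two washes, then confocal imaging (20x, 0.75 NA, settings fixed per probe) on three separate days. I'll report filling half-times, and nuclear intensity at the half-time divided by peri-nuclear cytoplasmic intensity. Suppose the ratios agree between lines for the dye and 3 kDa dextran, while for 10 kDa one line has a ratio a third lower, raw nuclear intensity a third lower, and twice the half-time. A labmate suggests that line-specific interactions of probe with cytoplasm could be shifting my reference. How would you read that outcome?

Your labmate's idea can be tested with the numbers you have. For the reference alone to lower the ratio by a third, cytoplasmic intensity would have to be 50% higher in that line. But raw nuclear intensity falls by the same third at fixed settings, so the reference is essentially unchanged. The half-time also doesn't use that denominator.

Geometry might not cancel between lines, since thinner nuclei admit more surrounding signal at this aperture and larger nuclei fill more slowly. However, optical mixing large enough to explain this should generally disturb the smaller probes' ratios too. Nuclear size could contribute to the timing, but would lengthen their half-times as well, which you can check directly.

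I would read this as a real difference on the nuclear side, with 10 kDa dextran entering one line's nuclei more slowly and reaching a lower level. Provided the plateaus are well determined, intensity at the half-time is half the final value, so the lower ratio indicates about a third less accumulation, consistent with less accessible nuclear space. The doubled half-time is the separate kinetic finding, and suggests a more restrictive barrier if the smaller probes are not equally slowed.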